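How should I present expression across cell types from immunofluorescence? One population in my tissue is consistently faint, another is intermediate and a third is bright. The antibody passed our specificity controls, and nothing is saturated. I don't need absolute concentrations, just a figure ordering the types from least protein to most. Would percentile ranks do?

Even ranks need confirming. Your controls establish which cells contain the protein, but the same population can look faint with one specific antibody and bright with another. Nobody knows how common that is. Add an antibody from a different host, preferably to a separate epitope, and measure both in the same cells across several animals. Plot the two rankings side by side. Trust differences that share a direction and clearly exceed the mismatch between reagents. Where they conflict, don't average. Report staining intensity and leave abundance open pending an independent measurement.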